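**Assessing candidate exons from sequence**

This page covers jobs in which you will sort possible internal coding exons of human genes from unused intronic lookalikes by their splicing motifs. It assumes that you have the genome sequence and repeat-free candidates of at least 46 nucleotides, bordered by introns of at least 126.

1. Mark sense-strand matches to ESEcomb (enhancers) and ESScomb (silencers), because these combined hexamer lists outperform their components.
2. Measure each list's fractional coverage, De, omitting the candidate's outermost 3 nucleotides at both ends.
3. Measure Di across 100 intronic nucleotides per side, skipping 20 upstream and 6 downstream. Real human exons' flanks are enhancer-poor and silencer-rich, which De misses.
4. Compute (De − Di) / max(De, Di), assigning zero when both vanish.
5. Shortlist silencer scores below −0.216 or enhancer scores above +0.136, since each is about 70% accurate on balanced sets.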